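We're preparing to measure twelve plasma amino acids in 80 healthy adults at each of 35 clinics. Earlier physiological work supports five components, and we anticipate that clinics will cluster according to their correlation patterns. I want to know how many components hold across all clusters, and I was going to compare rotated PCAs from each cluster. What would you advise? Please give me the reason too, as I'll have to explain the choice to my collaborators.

I advise a joint fit, called common and cluster-specific simultaneous component analysis. When clusters share only part of their structure, separate PCAs often conceal it. At moderate noise, a perfectly shared component misses .95 Tucker congruence almost always with varimax, three times in four with Procrustes, and half the time with maximal congruence rotation.

The cause is only partly known. Rotation choice accounts for some of the shortfall. The remainder might come from each fit absorbing its own noise, or from shared and specific components blending when rotated together. Present those two as possibilities. The advice holds without either being confirmed.

First, standardize each amino acid within clinics. Keep your total of five, and select the cluster count by a scree test on models without common components.

Second, specify s components whose loadings may differ by cluster, and 5 − s whose loadings are the same throughout. Constrain scores to be uncorrelated, with variance one, in every clinic.

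Third, update scores, loadings and cluster membership alternately by least squares until they converge. Use the best result from 25 random partitions and one taken from the fully specific model, a combination that lands in fewer local minima than either alone. Rotate the common and specific parts separately.

Fourth, repeat for s from one to five, recording explained variance R(s). Select the largest [R(s)−R(s−1)]/[R(s+1)−R(s)]. This can only return two, three or four, so examine the entire curve with the fully common model included.

With the correct total, expect the right answer nearly nine times in ten. Relying on a scree test for the total brings that down to about half. These expectations are established for simulated data obeying the model, so check that your own curve has a bend. Errors mostly overstate sharing, especially when specific components resemble one another.

Adopt the model beyond which extra specific components gain little, and tell your collaborators that its common components are reasonably described as shared, though not proven identical.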